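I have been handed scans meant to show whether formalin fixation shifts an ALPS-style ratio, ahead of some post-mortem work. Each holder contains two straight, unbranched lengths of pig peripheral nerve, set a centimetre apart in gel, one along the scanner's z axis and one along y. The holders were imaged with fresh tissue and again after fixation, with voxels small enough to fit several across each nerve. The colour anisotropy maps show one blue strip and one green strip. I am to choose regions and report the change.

My first question is whether I can trust blue and green here. In an intact brain I could not. Left–right axons thread through the projection and association tracts and raise Dxx without altering the dominant colour, often with normal fractional anisotropy too. For those scans I would black out voxels where the middle eigenvalue is more than about 1.8 times the smallest before placing anything.

That problem needs a second fibre population running across the first within a voxel. These samples are straight, unbranched nerves, with axons running lengthwise, and a centimetre of gel separates them. They share no voxels, and no bundle lies along x. The ordinary colour map is therefore a sound guide, and I will use it.

My plan is as follows.

1. I will process the fresh and fixed scans alike, fit the tensors, and confirm that each nerve still lies along its intended axis. A tilted sample would mix lengthwise diffusion into the transverse readings.
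2. I will have the files coded so that I am not told the condition while drawing.
3. I will put an equally sized region in the core of each nerve, away from the cut ends, the gel boundary and any bubbles, at the same distance along it in every scan.
4. I will take mean Dxx and Dyy from the blue nerve, and mean Dxx and Dzz from the green one.
5. I will calculate (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green) for each scan.
6. After decoding, I will subtract fresh from fixed for each holder and report the mean paired change with a confidence interval.

I will list the individual diffusivities too, since fixation could lower them all and leave their ratio steady. I will describe the result as a property of excised nerve, with no claim about fluid clearance.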